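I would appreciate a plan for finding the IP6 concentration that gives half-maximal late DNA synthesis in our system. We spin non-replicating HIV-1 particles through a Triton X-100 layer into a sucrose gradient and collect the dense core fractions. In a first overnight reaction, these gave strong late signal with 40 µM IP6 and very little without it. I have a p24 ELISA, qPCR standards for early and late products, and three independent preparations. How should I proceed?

A standard dose-response experiment will do. Extra groundwork is needed when enveloped particles are opened with low melittin, below about 2.5 µg/mL at 50 nM capsid protein, because late DNA can then form without IP6, possibly through protection by remaining membrane. Your cores have passed through detergent, which removes the envelope, so you can go straight to varying IP6.

1. Measure capsid protein in each preparation by ELISA. Keep the cores cold, handle them gently, and use the input that worked in your first reaction. Match sucrose carryover among tubes.

2. Make one master mix with your existing buffer and nucleotides. Keep magnesium and pH constant, and use a neutralized IP6 stock.

3. Prepare a zero-IP6 condition and a twofold series from 1.25 to 160 µM, in duplicate. Include a reaction lacking dNTPs for each preparation to measure DNA already present.

4. Add the cores last, so that they meet their assigned IP6 concentration before warming. Incubate all tubes for 16 hours at 37°C.

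5. Extract DNA identically from every tube and quantify early and late products against your standards, including no-template PCR controls. Early products help distinguish a failure to start from a failure to finish.

6. Subtract the no-dNTP background and fit late copies to Y = bottom + (top − bottom) × C^h/(EC50^h + C^h), where C is the IP6 concentration and h is the slope coefficient. Extend the series if either plateau is missing. If yield falls at the highest concentrations, fit the rise and plateau and describe the decline separately.

7. Fit each preparation independently, then report the geometric mean EC50 and its spread, together with the core input and buffer composition.

You can read that value in the usual way, as the added IP6 concentration supporting half-maximal late DNA synthesis by isolated cores under your conditions.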